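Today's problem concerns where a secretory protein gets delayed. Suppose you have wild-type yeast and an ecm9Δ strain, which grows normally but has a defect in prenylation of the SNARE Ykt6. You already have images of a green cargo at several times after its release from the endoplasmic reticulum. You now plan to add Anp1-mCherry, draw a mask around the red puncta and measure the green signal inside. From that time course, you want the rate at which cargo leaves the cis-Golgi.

Notice that your rate depends on the mask finding the same compartment in both strains. Anp1 needs retrograde transport to stay there, and this mutant's Golgi is short of it. Dim cisternae drop out of the mask, so cargo still inside them gets scored as being elsewhere. Shrinking the tag cannot repair that. You may not even get the strain, probably because tagging further weakens an already strained mannosylation pathway.

So build the mask from a protein outside that pathway, which also excludes Mnn9 and Vrg4. Begin with Yol107w, a Golgi membrane protein that accepts C-terminal 3×EGFP in both backgrounds. Its record is limited, and you must test a red version for tolerance, brightness and cis specificity.

Transform both strains, with SEC7 tagging as your positive control. Check overlap with Anp1 in the wild type. In each strain, compare the marker with late-Golgi Sec7 and measure its total and punctate fluorescence. Only then should you draw masks and fit exit rates. Finally, put ECM9 back and ask whether any delay disappears.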